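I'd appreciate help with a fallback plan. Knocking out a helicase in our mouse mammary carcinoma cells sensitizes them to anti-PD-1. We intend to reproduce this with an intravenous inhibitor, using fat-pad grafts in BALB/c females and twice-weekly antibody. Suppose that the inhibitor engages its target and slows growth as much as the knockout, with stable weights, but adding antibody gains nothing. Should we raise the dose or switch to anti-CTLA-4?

Both options assume that inhibiting a protein throughout an animal amounts to removing it from the graft. But a drug brings all its activities to every cell it reaches, and can hold back a tumor while also holding back the cells that attack it. Checkpoint antibodies need those cells. If your inhibitor depletes them, more drug could worsen matters, another antibody could fail too, and you might abandon a sound target.

Such a mismatch can occur in mouse lung cancer. Ago2 deletion triples leukocytes and relies on adaptive immunity, while acriflavine can slow growth equally with half the usual leukocytes and no need for T or B cells. Its cause isn't established and other labs get mixed results, so treat it as a possibility to test.

Start with CD45+ and T cell counts per milligram around day five, comparing inhibitor with vehicle and knockout with wild type. If the drug lowers them, look at blood, spleen and treated knockout tumors. Then compare growth in normal and Rag2-deficient hosts. If drug and deletion differ in either immune dependence or direction of infiltration, evaluate a different compound before trying further antibody combinations.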